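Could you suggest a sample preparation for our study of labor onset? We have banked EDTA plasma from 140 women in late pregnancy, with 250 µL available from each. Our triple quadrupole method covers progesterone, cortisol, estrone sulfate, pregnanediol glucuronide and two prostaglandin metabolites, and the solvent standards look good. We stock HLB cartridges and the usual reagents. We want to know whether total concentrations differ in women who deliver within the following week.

Build your preparation around a short proteinase K treatment. Cartridges alone can let protein through, while immediate precipitation can drag bound steroids into the pellet. Proteolysis probably frees them beforehand. Leave out the customary phosphoric acid, which can make losses worse.

1. Equilibrate 250 µL of plasma with internal standards.
2. Add 5 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2. Agitate vigorously for 15 minutes at 37 °C.
3. Precipitate with 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. Shake, then spin at 3,200 × g, each for 10 minutes at 4 °C.
4. Combine 375 µL of supernatant with 225 µL of water, giving roughly 25% methanol.
5. Apply to 10 mg of conditioned HLB, rinse with water followed by 5% acetonitrile, and collect in acetonitrile.

Support for this approach is limited, so first compare endogenous yields from digested and undigested pregnancy plasma. Binding proteins rise during gestation, and spiked, charcoal-stripped plasma may not behave like your samples.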